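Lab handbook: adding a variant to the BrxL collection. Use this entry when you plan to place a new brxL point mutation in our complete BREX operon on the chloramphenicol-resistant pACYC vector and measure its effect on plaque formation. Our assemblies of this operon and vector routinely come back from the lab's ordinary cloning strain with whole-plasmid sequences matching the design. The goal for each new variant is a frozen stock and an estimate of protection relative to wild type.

1. **Plan to use our ordinary cloning strain.** Complete BREX assemblies can return from a cloning host with almost every clone inactivated, as is known for BrxL mutants of the Acinetobacter sp. 394 operon in DH10B. Without other information, one would go directly into a strain known to maintain the active system. Our routine sequences show that the problem is absent with this operon, vector and host, so there is no reason to switch.

2. **Introduce and confirm the mutation in the brxL-only plasmid.** This establishes that the edit is right before you build the large construct.

3. **Prepare three overlapping PCR products.** One is the edited gene, and the other two cover the remainder of the operon plasmid. Purify each from a gel to separate it from template and unwanted products.

4. **Join them by Gibson assembly and transform our usual competent cells.** Select with 25 µg/mL chloramphenicol, which retains cells carrying the vector.

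5. **Submit several colonies for whole-plasmid sequencing.** PCR can introduce an occasional error at any position, whatever the host. Accept a clone only when the intended edit is its one difference from the parent.

6. **Set up plaque assays with three controls in the same strain.** The wild-type operon shows full protection, the empty vector shows none, and the brxL deletion shows the effect of losing the gene. Use at least three biological replicates so that you can distinguish a modest defect from variation between cultures.

7. **Work out fold protection.** Divide the phage titre on empty-vector cells by the titre on cells carrying the variant. Do the same for the wild type, so that both share a baseline.

8. **Archive the accepted clone with its sequence.** The construct is stable in our ordinary cloning strain, so freeze it there and use that strain for the next variant.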